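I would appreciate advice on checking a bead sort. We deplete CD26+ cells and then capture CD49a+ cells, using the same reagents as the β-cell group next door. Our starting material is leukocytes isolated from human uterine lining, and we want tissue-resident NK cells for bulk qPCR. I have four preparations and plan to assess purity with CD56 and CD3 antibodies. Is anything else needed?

Your panel is suitable. When this sort is applied to stem-cell-derived islets, δ cells can accompany β cells, so the check there should pair insulin with somatostatin. Not every lab sees that, and your neighbors should test their own product. You start with uterine leukocytes, which include no islet δ cells, so somatostatin would tell you nothing.

Stain each preparation for CD56 and CD3 with a viability dye. Report CD56+ CD3− cells as a fraction of all live single cells, and record CD3+ cells as T-cell carryover.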